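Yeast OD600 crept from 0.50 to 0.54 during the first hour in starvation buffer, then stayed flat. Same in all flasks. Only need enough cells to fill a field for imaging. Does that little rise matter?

No, that rise doesn't matter for imaging. An 8% increase followed by a plateau is normal after a shift to starvation buffer. Cells that had already committed to division finish it using their reserves, and changes in cell size and light scattering also nudge the reading. The flat OD afterwards, in every flask, is what you would expect once growth has stopped.

You also have plenty of cells, although they may look sparse straight from the flask. Spin down 1 mL at about 3,000 g for a minute, resuspend in 20 to 50 µL of its own supernatant, and put 2 to 3 µL under a coverslip. If you use an agarose pad, make it with the same starvation buffer, since fresh medium can reverse some starvation responses within minutes.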